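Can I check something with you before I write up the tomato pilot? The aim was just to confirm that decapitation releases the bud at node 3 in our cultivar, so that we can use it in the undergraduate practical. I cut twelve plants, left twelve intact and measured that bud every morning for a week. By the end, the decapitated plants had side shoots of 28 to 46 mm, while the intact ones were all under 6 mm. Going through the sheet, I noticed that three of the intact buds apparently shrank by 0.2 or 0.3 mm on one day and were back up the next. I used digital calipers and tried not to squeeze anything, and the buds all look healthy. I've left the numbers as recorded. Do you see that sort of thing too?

Yes, that's ordinary measurement noise. A small bud is soft and has no sharp baseline, so a slight change in caliper position easily shifts the reading by 0.2 or 0.3 mm. You were right to leave the numbers as recorded.

With 28 to 46 mm after decapitation against under 6 mm in intact plants, your pilot clearly worked, so go ahead and write it up. For the practical, have students measure from the same point each time, and mention in the handout that tiny apparent shrinkages are expected.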